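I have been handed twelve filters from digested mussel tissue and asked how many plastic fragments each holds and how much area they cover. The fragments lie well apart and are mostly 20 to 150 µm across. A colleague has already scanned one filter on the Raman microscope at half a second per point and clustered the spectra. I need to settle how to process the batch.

I should count and size the fragments in darkfield photographs, validate the outlines against hand-marked images, and identify each fragment with about 20 s of Raman signal near its centre. Only confirmed plastics go into my totals. Quick maps leave weak spectra unassigned, especially at edges, so fragments shrink or vanish. I could lose about half the number and two thirds of the area. Labs report mixed results, so those are not correction factors. I will check by overlaying my colleague's map on its photograph and taking longer spectra from whatever it skipped.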